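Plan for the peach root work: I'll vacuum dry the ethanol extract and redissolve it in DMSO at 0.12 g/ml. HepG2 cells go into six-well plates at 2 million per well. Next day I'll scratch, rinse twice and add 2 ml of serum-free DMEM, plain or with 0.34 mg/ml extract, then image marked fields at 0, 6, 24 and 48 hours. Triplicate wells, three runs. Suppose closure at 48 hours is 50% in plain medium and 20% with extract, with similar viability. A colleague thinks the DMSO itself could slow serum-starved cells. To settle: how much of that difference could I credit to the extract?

Let's start with how much DMSO we are adding. The stock is 120 mg/ml and the final concentration is 0.34 mg/ml, so we dilute about 350-fold. That puts 5.7 µl into each 2 ml well, or about 0.28% DMSO. HepG2 cells generally tolerate that well, with clear effects on growth and movement more usual around 1% and above.

Now we set that beside the effect. Going from 50% to 20% closure is a 60% reduction. Serum starvation may make the cells somewhat more sensitive, and similar viability does not exclude slower movement. Even so, if we allow the solvent a rough 10% slowing, we lose only 5 of the 30 percentage points. Explaining the whole gap would take a remarkably strong response to such a low dose.

Could anything run out? We have at least two million cells in 2 ml for two days, so glucose could become scarce late on, particularly in low-glucose DMEM. But both arms start with the same supply, and depletion would tend to restrain the more active control and narrow the gap. The 24-hour images will show whether the difference is already developing before then.

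We should also remember that cell division can help fill a scratch over 48 hours. Serum withdrawal reduces HepG2 proliferation without necessarily stopping it, so some of the effect could be on growth. That would still be an effect of the extract.

So we can reasonably credit most, and probably nearly all, of the 30-point difference to the extract, with DMSO likely contributing between nothing and a few points. That split is an estimate, and adding 5.7 µl of DMSO to control wells would measure it and answer your colleague directly. We should describe the result as reduced scratch closure, without assigning all of it to migration.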